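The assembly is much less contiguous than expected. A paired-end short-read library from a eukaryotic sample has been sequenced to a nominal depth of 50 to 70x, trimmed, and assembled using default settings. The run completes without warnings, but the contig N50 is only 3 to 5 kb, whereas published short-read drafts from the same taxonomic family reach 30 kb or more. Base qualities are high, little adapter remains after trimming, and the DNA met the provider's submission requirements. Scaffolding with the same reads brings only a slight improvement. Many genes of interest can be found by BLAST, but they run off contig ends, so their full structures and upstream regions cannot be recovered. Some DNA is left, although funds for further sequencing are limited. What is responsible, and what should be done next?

My best bet is high heterozygosity. When the two haplotypes differ by more than about 1%, a standard assembler often breaks contigs where they diverge, and pooling individuals makes this worse. The assembly can swell with redundant short fragments while losing real sequence.

Before buying more data, count 21-mers with KMC or Jellyfish and run GenomeScope. Also run BUSCO, map the reads back, call SNPs, and plot contig depth against GC. Together these separate the likely causes.

1. Heterozygosity gives a strong k-mer peak at half the homozygous depth, an oversized assembly and duplicated, fragmented or missing BUSCOs. Depth and SNP density fall because reads map to their own allele. Dropping contigs under 1 kb may shrink the assembly sharply, but repairs nothing. Reassemble with Platanus-allee, or run Redundans to collapse alternative haplotypes, scaffold and close gaps. Try several k-mer settings, since even adjacent values can behave very differently, and prefer a contiguous assembly matching GenomeScope's size and heterozygosity.
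2. Real coverage may be well below nominal, because the genome is larger than assumed or many reads are duplicates or contaminants. Look for a homozygous peak below about 25x, or foreign clusters in BlobToolKit. Remove contaminant reads, and top up only if target coverage is low.
3. Abundant repeats give a large high-copy k-mer fraction and contigs that end in repeats. More short reads will barely help, so long reads are the fix.
4. Library bias shows as short, overlapping inserts or coverage dropping at extreme GC. Make a PCR-free library with 450 to 550 bp inserts.

If reassembly falls short, spend the money on long reads. Check the remaining DNA by Qubit and for fragment length, since passing Illumina requirements says little about size. With about 1 µg, mostly above 15 to 20 kb, aim for 30x PacBio HiFi with hifiasm, or 30 to 40x Nanopore with Flye, followed by purge_dups if needed. Even 10 to 15x Nanopore can help considerably in a MaSuRCA hybrid assembly. Use the same individual wherever possible.

If only a few genes matter, order their contigs using a relative's proteins and miniprot, then bridge the gaps by PCR and sequence the products. Inverse PCR can recover upstream regions, so reserve some DNA for it.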